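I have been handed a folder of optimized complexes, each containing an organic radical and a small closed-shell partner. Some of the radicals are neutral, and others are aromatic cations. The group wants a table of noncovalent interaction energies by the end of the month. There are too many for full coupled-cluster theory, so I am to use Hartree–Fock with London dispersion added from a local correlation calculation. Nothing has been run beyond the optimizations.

This is open-shell HFLD, and my main decision is where the Hartree–Fock energy comes from. The dispersion step needs a restricted determinant, so my instinct is to use that determinant throughout. But nothing requires it. Dispersion hardly changes with the reference, while the Hartree–Fock term does. Unrestricted Hartree–Fock (UHF) tends to be better by several tenths of a kcal/mol for aromatic radical cations with water, and about as good on average elsewhere. I distrust UHF in MP2, but that weakness does not transfer here.

First, I will run UHF on each complex and on both fragments in the full basis of the complex. That gives the counterpoise-corrected ΔE_UHF = E_UHF(complex) − ΣE_UHF(fragments). I must make sure my script reads the actual UHF energies.

Second, I will derive quasi-restricted orbitals (QROs) from UHF, compute dispersion with them, and form ΔE_int = ΔE_UHF + E_disp. I will use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. I will not extrapolate the pair natural orbital space, where convergence is uneven, and I will watch for failed virtual orbital localization in the delocalized radicals.

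Third, I will inspect ⟨S²⟩ for each complex and each radical alone. If a doublet strays from 0.75 by more than roughly 0.2, I will add QRO and restricted open-shell (ROHF) totals, since strong contamination can make UHF the worst choice. That threshold is only a warning sign.

Fourth, I will compare a representative complex with DLPNO-CCSD(T), giving priority to any where the references disagree. The case for UHF rests on limited evidence and its cause is unsettled, so this check matters.

Finally, I will look at the local energy decomposition of that calculation. A large nondispersive correlation term, as in a hemibonded radical, means HFLD may underbind by several kcal/mol with any reference. Such complexes get full DLPNO-CCSD(T).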